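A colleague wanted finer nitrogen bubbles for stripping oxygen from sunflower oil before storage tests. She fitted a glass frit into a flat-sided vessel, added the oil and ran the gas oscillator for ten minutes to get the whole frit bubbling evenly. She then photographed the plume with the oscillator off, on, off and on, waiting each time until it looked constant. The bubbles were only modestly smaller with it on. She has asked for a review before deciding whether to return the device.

Conditioning a sparger and then alternating treatments is normally good protection against drift, but here it leaves no untreated control. Sunflower oil is viscous and wets glass. In such liquids, oscillation seems to draw liquid into the pores and narrow them, and subsequent steady bubbles can be around a third smaller. The frit may stay that way for half an hour, or until it is dried. All her "off" photographs followed oscillation, so she may be rejecting a useful device. A constant-looking plume does not show that the frit had recovered.

Reanalysis cannot supply the missing baseline. She should repeat the work as follows.

First, she should drain the vessel, clean and dry it and the frit, and refill. All setup should use steady gas, and any oscillator tuning should be done with the vessel disconnected.

Second, and above all, she should collect every control photograph before a single pulse reaches the frit. These should begin once size is stable and span about as long as the planned oscillatory session, so that they reveal drift.

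Third, she should start oscillation, match the average flow leaving the vessel, wait for stable sizes and take all the treatment photographs.

Fourth, if possible, she should follow steady bubbling for another hour or more. These timed photographs form a third condition and must serve neither as controls nor as a drift correction.

With number-mean diameters S, O and P for the three stages, the benefit is 1 − O/S and the lingering effect is 1 − P/S. The gap S − O must stand well clear of projected drift. Overlaid histograms may show the last stage as a mixture of the first two. She should trust a waiting period only if both mean and histogram return within the original scatter.

Each independent replicate needs the same cleaning and drying, with the starting baseline confirmed. The supporting evidence is limited and comes from ionic liquids, so she should also run one fill on steady gas alone to see what time itself does in oil.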